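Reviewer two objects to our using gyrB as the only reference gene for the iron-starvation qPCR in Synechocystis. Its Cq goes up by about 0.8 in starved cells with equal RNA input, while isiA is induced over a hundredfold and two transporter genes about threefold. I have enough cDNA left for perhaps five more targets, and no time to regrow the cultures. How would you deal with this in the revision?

I'd concede the point and spend the cDNA on three more references, such as rnpB, secA and rpoA, keeping the rest for repeats. Avoid photosynthesis and iron-protein genes, including petB. Check primer efficiencies on genomic DNA first to save sample.

The reviewer's concern matters because 0.8 cycles could inflate your ratios about 1.7-fold. That leaves isiA above roughly 60-fold, but brings the transporters down to about 1.7-fold.

Assess stability with geNorm or NormFinder, normalize to the geometric mean of the stable genes, and redo the statistics on ΔCq values, showing both normalizations in the supplement. If every reference shifts by about 0.8, suspect RNA quantification or reverse transcription, which would support gyrB. If they disagree, report values per RNA input too, and soften the transporter claim.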